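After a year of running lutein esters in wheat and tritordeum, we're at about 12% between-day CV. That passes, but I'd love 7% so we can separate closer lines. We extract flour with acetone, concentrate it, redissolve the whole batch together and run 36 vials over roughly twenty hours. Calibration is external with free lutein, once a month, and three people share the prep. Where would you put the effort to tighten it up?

I'd start with calibration, because a monthly curve lets changes in response pass straight into your between-day CV.

First, spend three days locating the variation. Each day, inject a fresh lutein standard, have each person extract the same flour in duplicate, and inject a pooled extract at the start, middle and end. Then prioritise accordingly:

- If the standard moves between days, calibrate every batch. Check the stock concentration by absorbance at 445 nm in ethanol, and store single-use aliquots at −80 °C.
- If operators or duplicates disagree, standardise extraction time, evaporation endpoint and final volume. Keep evaporation below 35 °C, use 0.1% BHT, and add an internal standard such as beta-apo-8'-carotenal to the flour, after checking that it resolves.
- If the pool drifts, tackle the twenty-hour wait. Diesters falling alone suggests precipitation, so try a stronger solvent or a tray near 20 °C. Everything falling suggests degradation, so redissolve in groups of twelve and keep the rest frozen under nitrogen. Everything rising suggests evaporation, so check the caps.

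Your year of QC results may already show the answer if you plot them by operator, run position and days since calibration.

If you still fall short of 7%, extract close lines on three separate days and average them, which takes an independent 12% error to about 7%. Run the lines being compared together, in random order.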